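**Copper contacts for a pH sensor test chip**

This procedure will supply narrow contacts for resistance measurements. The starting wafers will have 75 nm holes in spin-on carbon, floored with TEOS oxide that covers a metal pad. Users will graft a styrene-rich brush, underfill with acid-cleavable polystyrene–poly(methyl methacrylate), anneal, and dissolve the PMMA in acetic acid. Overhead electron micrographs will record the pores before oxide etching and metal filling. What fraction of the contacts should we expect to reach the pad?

1. Do not estimate yield by counting pores. In this combination of template and polymer, a plug tens of nanometers thick remains under the opening, invisible from above. Unless the etch clears it, the metal cannot reach the pad.
2. Cross-section several holes by transmission electron microscopy, along with a template given only the brush. The comparison shows whether the coating itself leaves thick residue.
3. If both have thick residue, improve the brush rinse and section again. If only a thin brush layer remains, keep the usual short plasma clean.
4. If only the assembled sample has thick residue, set a directional oxygen etch to its thickness divided by the in-hole etch rate, plus overetch. This step matters most, because a clean timed for the brush stops inside the plug.
5. Confirm that enough mask survives, since oxygen also consumes polystyrene and carbon.
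6. Etch the oxide with CHF3, timed for your oxide thickness and tool, and strip the mask. Then fill with metal and take the yield from the electrical measurements.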